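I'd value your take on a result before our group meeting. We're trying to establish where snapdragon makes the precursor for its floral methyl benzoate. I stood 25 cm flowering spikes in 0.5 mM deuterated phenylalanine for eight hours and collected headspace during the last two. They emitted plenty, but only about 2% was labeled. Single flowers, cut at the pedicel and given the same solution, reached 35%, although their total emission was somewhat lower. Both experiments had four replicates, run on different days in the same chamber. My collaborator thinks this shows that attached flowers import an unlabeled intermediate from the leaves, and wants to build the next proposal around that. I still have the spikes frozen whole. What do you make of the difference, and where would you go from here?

My best bet is that much less label reached the flowers on the spikes. A cut flower drinks directly through its pedicel, whereas a spike sends much of its water to transpiring leaves, and lignifying tissue just above the cut can capture phenylalanine and turn it into lignin. Free label can therefore drop steeply within a few centimeters despite brisk uptake, though that needs checking in snapdragon. Petals would then make scent from their own unlabeled supply. Snapdragon petals are known to make benzoic acid and methylate it, so I wouldn't base a proposal on import yet.

Detachment may also shrink the flower's own phenylalanine pool by cutting off sugar, which would raise enrichment and fit the lower emission. Import comes third for me, especially as the leaves were fed too and might well export labeled material.

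Your frozen spikes can help separate these. Dissect them without thawing, and measure free phenylalanine concentration and enrichment in the basal 2 cm, remaining lower stem, upper stem, leaves, pedicels and petal lobes, plus petal benzoic acid if possible. A sharp drop above the base would suggest capture there, allowing for feed left on its surface. If petal phenylalanine is around 2% labeled, poor delivery or dilution explains the result. If it is nearer 30% while benzoate stays low, there is another source, either stored or imported. Should the spikes prove ambiguous, a fresh time course will help, since a stored pool should gradually become labeled.

Next, run intact spikes, defoliated spikes and single flowers together, matching flower age and collecting at the same midday hours because emission is rhythmic. Include single flowers with about 2% sucrose, and weigh the vials for uptake. Compare methyl benzoate enrichment relative to petal phenylalanine enrichment, since similar ratios across treatments would support local synthesis. Ring-labeled d5 is the tracer to use, as side-chain deuterium is lost.

To test import directly, feed labeled phenylalanine to a leaf on an intact plant, with and without a heat girdle below the flowers, and look for labeled compounds in pedicels and scent. For the meeting, I'd say that detached flowers can make methyl benzoate from phenylalanine, and that delivery in spikes remains to be checked.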